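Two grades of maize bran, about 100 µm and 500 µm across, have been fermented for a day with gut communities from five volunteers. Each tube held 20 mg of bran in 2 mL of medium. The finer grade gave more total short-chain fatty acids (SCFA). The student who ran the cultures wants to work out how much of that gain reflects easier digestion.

Start with what produces the reading. A tube's SCFA depends on its community, the food within reach, and the physical setting. Grinding changes the last two together, because it exposes carbohydrate while adding surfaces that may offer attachment sites or separate niches. Within a donor, roughly:

fine-minus-coarse gap = nutrient contribution + physical contribution.

Bran alone gives one equation with two unknowns. Inert beads supply an estimate of the second term, provided the community has something else to ferment. Without carbon, little SCFA forms and the term would falsely appear to be zero. Plentiful sugar need not erase it. Even after 24 hours in 5% glucose, expect a modest ordering of fine beads above coarse beads above none.

The design follows from this.

1. Set up 20 mg of each bran in 2 mL of minimal medium with 0.05% glucose, plus a bran-free control.
2. Set up washed 100 and 500 µm glass beads at 0, 20, 40, 150 and 500 mg per tube.
3. Run that entire bead series in 5% glucose, and again at a concentration giving about the bran's SCFA yield.
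4. Inoculate everything at 1% from overnight cultures of the same five donors. Incubate anaerobically for 24 hours at 37°C.
5. Fit SCFA ~ bead size + bead mass + (1 | donor), so donor variation does not bury a small effect.
6. Compare the gaps at similar surface area. A sphere's area per volume is 6 / diameter, so total area = 6 × mass / (density × diameter). The 500 mg bead gap therefore cannot be subtracted from the 20 mg bran gap. Even matched subtraction is approximate, since shape, chemistry and carbon supply differ.
7. Confirm that the effect rises with mass and falls with diameter. Leached alkali could mimic this, so measure pH in sterile and inoculated tubes and try another material.

The mechanism is unproven, and the matching and leaching checks are untested precautions. Laboratories also disagree about the effect, so measure the physical term in your own cultures.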